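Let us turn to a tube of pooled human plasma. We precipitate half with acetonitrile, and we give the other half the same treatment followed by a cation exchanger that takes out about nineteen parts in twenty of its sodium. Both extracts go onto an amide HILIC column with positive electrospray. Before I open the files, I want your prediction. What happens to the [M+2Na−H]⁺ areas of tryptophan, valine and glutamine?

If you said they all shrink, you forgot that sodium also suppresses ionization. Area goes roughly as recovery times ionization efficiency times adduct fraction. Desalting can raise efficiency more than it lowers the fraction, because enough sodium remains to make adducts. So find sodium at m/z 226.95 and check the elution order. Polar glutamine, coming after sodium, should rise. Early, less polar tryptophan should fall, and valine may not move. The evidence is thin and the mechanism only probable, so compare absolute adduct and protonated areas separately in both extracts.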